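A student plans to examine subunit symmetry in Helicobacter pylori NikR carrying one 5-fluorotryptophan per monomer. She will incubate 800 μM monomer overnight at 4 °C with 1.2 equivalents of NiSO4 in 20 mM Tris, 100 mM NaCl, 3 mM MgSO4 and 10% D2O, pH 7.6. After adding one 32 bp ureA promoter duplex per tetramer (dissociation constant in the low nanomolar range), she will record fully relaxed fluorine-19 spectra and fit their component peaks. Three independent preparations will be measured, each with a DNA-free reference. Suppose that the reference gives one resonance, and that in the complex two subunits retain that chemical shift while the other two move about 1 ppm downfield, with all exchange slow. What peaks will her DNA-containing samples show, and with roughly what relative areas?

Her samples will show two peaks with roughly equal areas, one at the DNA-free chemical shift and the other about 1 ppm downfield.

Each tetramer carries four fluorines. In the complex, two keep their original shift and two move, and slow exchange means that these environments give separate resonances. Because the spectra are fully relaxed, the areas are proportional to the numbers of nuclei, giving 2:2.

Any unbound protein would add to the unshifted peak, so the ratio depends on how complete binding is. Here, 800 μM monomer gives 200 μM tetramer, with an equal concentration of duplex, ignoring dilution. That is tens of thousands of times the dissociation constant. Taking 5 nM as an illustrative value, free tetramer is roughly the square root of 0.005 μM × 200 μM, or 1 μM. This is only about 0.5% of the protein, which would change the ratio by less than the likely fitting error. There is also enough nickel to fill the high-affinity sites, and magnesium is present to support DNA binding.

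Both lines will probably be broader than the reference because the complex tumbles more slowly. Their heights may differ if their widths do, but fitting the components accounts for this and for partial overlap. Each preparation should therefore give about 50% of the signal in each peak, as expected when four equivalent subunits become two distinct pairs on DNA.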